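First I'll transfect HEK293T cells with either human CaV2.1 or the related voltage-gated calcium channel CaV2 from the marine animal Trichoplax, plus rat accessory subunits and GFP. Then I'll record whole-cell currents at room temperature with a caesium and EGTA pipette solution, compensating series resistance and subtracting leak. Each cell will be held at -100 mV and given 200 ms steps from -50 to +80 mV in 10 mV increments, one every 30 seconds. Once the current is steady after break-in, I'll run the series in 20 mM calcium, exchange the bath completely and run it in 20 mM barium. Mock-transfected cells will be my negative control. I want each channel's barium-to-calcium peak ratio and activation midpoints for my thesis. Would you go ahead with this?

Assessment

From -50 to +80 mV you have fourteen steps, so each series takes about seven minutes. Throughout that time, voltage rises together with pulse number, so you cannot separate their effects. This matters most in barium, where you never check that identical steps give identical currents. Mock-transfected cells cannot answer that question, and neither can a steady response in calcium.

Nothing in the design tells you whether trouble will arise, and here the answer rests on limited experimental evidence about this particular channel. Trichoplax CaV2 holds steady in calcium, yet loses current with each pulse in barium despite rests of 30 to 60 seconds. Your barium curve would thus reflect its stimulation history, as would the ratio and midpoint taken from it. Briefly driving the membrane far negative removes the decline, although why remains unexplained.

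I would not run it as written. Precede each step immediately with 50 ms at -200 mV, treating both ions and both channels alike. Require constant peaks from several identical barium steps before starting the series, and reject cells whose leak grows under the prepulse. Cells that pass should give you dependable values for your thesis.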